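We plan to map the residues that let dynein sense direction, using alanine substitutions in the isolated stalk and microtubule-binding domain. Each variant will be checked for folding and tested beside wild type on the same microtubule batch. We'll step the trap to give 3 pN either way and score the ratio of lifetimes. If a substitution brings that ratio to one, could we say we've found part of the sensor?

Your score rests on lifetimes that all follow an abrupt rise in force. When the delivery of a stimulus can itself change a bond, a screen may pick out whatever governs the response to that delivery. Treating every sample identically doesn't help, because the reference is affected too.

In your case, the wild-type ratio is itself in question. Trap steps can accelerate this fragment's forward release even though it breaks symmetrically under slow ramps. Why is unsettled, although the loading spike is a candidate. A variant scoring one might merely tolerate sudden pulls better, and you would have assigned it a role in a directional grip that the parent lacks under gradual load.

So establish the parent's asymmetry with ramps first. Keep the trap fixed, sweep the stage to load at 5–6 pN/s, and compare forward and backward rupture forces for attachments that begin unloaded. Include the complete motor domain without nucleotide, expecting roughly 1.6 and 2.7 pN respectively. If only that control is asymmetric, make your substitutions in the complete domain, and score them by ramps as well.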